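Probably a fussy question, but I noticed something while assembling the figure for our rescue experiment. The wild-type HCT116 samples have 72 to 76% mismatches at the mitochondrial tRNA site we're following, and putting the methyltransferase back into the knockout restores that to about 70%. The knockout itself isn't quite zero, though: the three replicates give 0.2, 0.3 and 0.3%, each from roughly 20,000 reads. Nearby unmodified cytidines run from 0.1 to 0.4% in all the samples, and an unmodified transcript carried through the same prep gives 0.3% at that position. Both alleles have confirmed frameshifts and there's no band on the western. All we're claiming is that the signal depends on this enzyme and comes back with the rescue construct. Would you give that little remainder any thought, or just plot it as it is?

Plot it as it is. Your knockout values of 0.2 to 0.3% sit within the range of the neighboring cytidines and match the unmodified transcript at the same position, so the remainder is what you'd expect from reverse transcription, PCR and sequencing errors. With confirmed frameshifts, no detectable protein and a rescue to about 70%, your claim is well supported.

I'd show the individual replicates without subtracting background and include the unmodified transcript beside them. The legend could say, "Mismatch rates in the knockout (0.2 to 0.3%) were comparable to the background measured with an unmodified transcript (0.3%)." In the text, "reduced to background" describes it accurately.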